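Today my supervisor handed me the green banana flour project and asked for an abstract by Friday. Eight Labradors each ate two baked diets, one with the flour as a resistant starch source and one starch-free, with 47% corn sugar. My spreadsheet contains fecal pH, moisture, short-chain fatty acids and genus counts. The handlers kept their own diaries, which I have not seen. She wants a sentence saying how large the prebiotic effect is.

I need those diaries before I write that sentence. Corn sugar is dextrose, and at 47% it may have given the Labradors diarrhea, most likely by pulling water into the bowel. That alone could raise pH, depress fatty acids and rearrange the genera, flattering the banana diet. Experience elsewhere is inconsistent, so I must find out what happened here.

I'll lay out stool scores by diet (1 liquid, 5 hard, target 3.5–4), along with food eaten, weight change and fecal dry matter. I'll also calculate dry-basis acids as wet concentration ÷ (1 − moisture fraction), remembering that illness can leave a gap even after this adjustment.

If control stools were normal, I can proceed. If they were runny, I have no pair of tolerated diets, and the abstract must say that the resistant starch effect cannot be determined. If stools went unrecorded, I'll state that diarrhea remains a likely explanation.

I'll propose a follow-up with several flour levels and a piloted pregelatinized starch control, allowing for much smaller differences among healthy dogs.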